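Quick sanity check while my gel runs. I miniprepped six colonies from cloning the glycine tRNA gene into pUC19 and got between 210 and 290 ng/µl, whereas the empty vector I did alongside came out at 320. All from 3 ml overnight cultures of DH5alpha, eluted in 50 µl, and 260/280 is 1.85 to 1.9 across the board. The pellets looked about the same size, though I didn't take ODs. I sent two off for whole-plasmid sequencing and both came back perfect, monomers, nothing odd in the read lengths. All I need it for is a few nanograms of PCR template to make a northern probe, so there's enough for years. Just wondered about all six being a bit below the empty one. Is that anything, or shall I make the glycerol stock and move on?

Make the glycerol stock and move on. Those are healthy yields, and a gap that size against a single empty vector prep is within ordinary miniprep variation. Use one of the two sequenced clones for both the stock and the probe. A 1:100 dilution gives you 2 to 3 ng/µl, which is handy for the PCR.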